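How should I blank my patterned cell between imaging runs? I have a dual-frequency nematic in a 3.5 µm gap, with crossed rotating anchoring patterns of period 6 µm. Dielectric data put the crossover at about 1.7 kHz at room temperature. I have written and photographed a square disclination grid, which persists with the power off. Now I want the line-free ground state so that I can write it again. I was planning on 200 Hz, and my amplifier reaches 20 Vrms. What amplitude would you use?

Your grid persists with the power off, which means that an energy barrier separates it from the ground state. Driving at 200 Hz will stand the bulk director upright, but that need not destroy the network's structure. The cell can look blank and then regrow patches of grid after switch-off, even if you use all 20 Vrms.

Destabilize the lines first by passing through the crossover. Although the dielectric anisotropy vanishes there, driving near it causes strong director fluctuations that disrupt the network.

1. Confirm the crossover at the actual stage temperature by finding where the field's aligning effect reverses. It rises as the cell warms, so a fixed frequency can miss it.
2. Apply 8 Vrms at 5 kHz and sweep down to 1 kHz at constant amplitude. Allow tens of seconds at first.
3. Watch for flickering and line breakup. If lines survive, sweep more slowly or raise the voltage a little. Be sparing, because heating scales roughly as frequency times voltage squared.
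4. Hold below crossover until the cell is mostly vertical and has no lines. Your 200 Hz is fine here, as is anything from 100 Hz to 1 kHz.
5. Switch off, let the texture relax, and inspect it both with and without polarizers, since crossed polarizers can hide fine lines. A few boundaries between shifted domains are acceptable, but periodic grid patches mean that erasure failed.

To rewrite the square grid, apply low frequency and then jump immediately to well above crossover, at roughly 14 to 20 Vrms. Applying high frequency straight to the line-free texture gives a diagonal network instead.

This recipe rests on qualitative microscopy. The best sweep speed is unknown, and a very long low-frequency hold might also work, so check several complete write and erase cycles in your own cell.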